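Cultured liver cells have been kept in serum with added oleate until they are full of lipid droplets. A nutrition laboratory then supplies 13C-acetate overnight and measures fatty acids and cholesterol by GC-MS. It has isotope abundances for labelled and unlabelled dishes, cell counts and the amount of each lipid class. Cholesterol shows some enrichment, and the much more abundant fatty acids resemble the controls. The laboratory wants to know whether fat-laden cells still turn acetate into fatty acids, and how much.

Start with what the instrument sees. Let a pool contain C moles of carbon at harvest, of which T came from fully labelled tracer. The rest has the background 13C fraction b. The measured fraction is [T + b(C − T)]/C, so the excess above background is (1 − b)T/C, or very nearly T/C.

Nothing requires T to grow with C. Imported fat increases C without adding tracer. If two pools receive equal T and one is ten times larger, its excess is ten times smaller. Once that excess approaches the scatter in b, active synthesis looks like none.

A radioactive tracer escapes this problem because natural 14C is negligible. The counts in a whole lipid band follow the amount incorporated, however much unlabelled lipid accompanies it. The procedure follows from this.

1. Estimate T/C for each class, using measured pool carbon and an independent figure for T, such as a radiolabel pilot. Use 14C if the estimate approaches control scatter.
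2. Feed [1-14C]acetate at the same total acetate concentration and for the same time as before, keeping other nutrients constant. Count a sample of medium to obtain dpm per nmol of total acetate.
3. Extract the lipids and transesterify them in methanol and sulfuric acid (40:1) at 80°C for an hour.
4. Separate fatty acid methyl esters from sterols by thin-layer chromatography and count both bands.
5. Divide band dpm by the medium's dpm per nmol, then by hours and cell number. This gives retained label and omits other precursors and carbon lost along the pathway.
6. Report the flat 13C reading as below detection. Multiplying an insignificant excess by C mostly magnifies noise, so use the smallest detectable excess times C as an upper bound on T.

The derivation shows that dilution could hide synthesis, without proving that it does here. Compare both measurements in the same units. Radiolabel incorporation well above the bound means that something else also contributes.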